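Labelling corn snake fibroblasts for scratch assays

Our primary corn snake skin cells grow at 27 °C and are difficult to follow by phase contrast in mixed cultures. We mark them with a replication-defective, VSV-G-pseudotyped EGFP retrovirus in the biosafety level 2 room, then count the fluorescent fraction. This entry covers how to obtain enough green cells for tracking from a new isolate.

1. Choose the infection temperature separately, because this mammalian vector is likely to perform poorly at 27 °C.
2. Expose replicate wells to equal vector doses for 16 hours at 27, 30 and 37 °C. Include vector-free wells with and without polybrene at each, since these cells' heat tolerance is unknown.
3. Refeed and return everything to 27 °C, because prolonged warmth may injure the cells.
4. Count on days three and six, allowing for slow growth.
5. Adopt whichever temperature leaves the most green, dividing cells, since only healthy cells are useful. If 37 °C harms them, shorten the exposure or use 30 °C.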